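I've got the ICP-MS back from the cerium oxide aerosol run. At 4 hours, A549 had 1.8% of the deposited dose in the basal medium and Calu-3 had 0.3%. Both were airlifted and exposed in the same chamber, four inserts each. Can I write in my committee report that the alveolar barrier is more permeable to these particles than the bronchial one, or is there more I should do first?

Not yet. A549 cells form poor tight junctions while Calu-3 form good ones, so your sixfold difference probably reflects the cell lines. Real alveolar epithelium is tight.

For the report, I'd write: "At 4 hours, basal cerium was 1.8% of the deposited dose for A549 and 0.3% for Calu-3 (four inserts each, one exposure), possibly reflecting weaker A549 junctions."

Next, repeat it on three independent days, measuring TEER and Lucifer yellow passage with and without particles. Include cell-free inserts to see what the membrane retains, and measure the apical rinse and cells for a mass balance. Deeper surface liquid on one line may also delay crossing, so compare depths on spare inserts and add a 24-hour timepoint to see whether Calu-3 catches up. Check that 0.3% clears your quantification limit, and ultrafilter some basal medium, since total cerium includes any dissolved fraction. For an alveolar claim, use hAELVi or primary alveolar cells.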